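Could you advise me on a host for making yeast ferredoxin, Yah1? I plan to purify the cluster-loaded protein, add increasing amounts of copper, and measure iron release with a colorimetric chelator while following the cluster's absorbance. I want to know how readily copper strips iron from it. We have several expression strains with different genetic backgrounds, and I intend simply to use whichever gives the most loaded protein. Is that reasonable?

Yes, choose on yield. Host background becomes a problem when the evidence for a target is that overproducing it improves growth. Extra Yah1 protects BY4741 yeast from copper in a way that depends on that strain's Hap1 defect, while W303 shows no detectable protection. Anyone reading growth would need a second strain and a weakened allele before dismissing the protein.

Your copper is added after purification, and your readout is damage to the protein itself. The producing cells never have to show any protection.

Run small expression cultures and compare the recovery of soluble, cluster-loaded ferredoxin. Check purity on a gel and loading from the spectrum and iron content. Exchange the protein into a buffer free of leftover chelators, which would change the available copper. Then titrate copper at a fixed protein concentration, with a copper-free sample to measure spontaneous iron loss and protein-free blanks to catch copper's interference with the color reagent.

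Scale up the strain that gives the most loaded protein and use it for the whole series.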